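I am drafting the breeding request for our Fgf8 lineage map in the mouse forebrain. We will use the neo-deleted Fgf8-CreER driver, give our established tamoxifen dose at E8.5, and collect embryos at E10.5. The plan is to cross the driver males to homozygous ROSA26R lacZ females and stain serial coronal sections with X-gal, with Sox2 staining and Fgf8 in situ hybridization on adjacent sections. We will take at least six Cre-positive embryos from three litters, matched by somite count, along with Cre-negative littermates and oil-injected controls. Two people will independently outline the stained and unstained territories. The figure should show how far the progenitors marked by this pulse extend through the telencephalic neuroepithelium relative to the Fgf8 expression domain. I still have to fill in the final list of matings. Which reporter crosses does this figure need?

At E10.5 the telencephalon is still mostly dividing neuroepithelium, so the reporter has to be active in progenitors and remain on in their descendants. ROSA26R does both. A reporter restricted to neurons would miss most of your territory, but that concern does not apply here, and two days should be enough for recombination and detectable beta-galactosidase.

The pulse will probably label only some of the Fgf8-expressing cells, which might tempt you to add a more readily recombined reporter or raise the tamoxifen. A second reporter could mark more cells, including weak expressers, but your figure asks where the cells marked by this pulse end up, and it does not need every cell that ever expressed Fgf8. More tamoxifen would risk extending the labelling window and losing embryos, so the extra blue cells could come at the cost of a less precise map. With a dose already established, I see no reason to change either.

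The other ways the boundary could mislead are covered. Oil-injected controls will reveal recombination without tamoxifen, and Cre-negative littermates will reveal background X-gal staining. Removing neo avoids the cassette's interference with driver expression. Somite matching limits differences due to stage, while six embryos from three litters and two independent outlines should show whether the boundary is reproducible despite mosaic labelling. Adjacent sections cannot prove that an individual blue cell expresses Sox2 or Fgf8, but you are comparing territories, for which they are adequate.

I am confident that the figure needs only the cross you have proposed, Fgf8-CreER males to homozygous ROSA26R lacZ females. Every embryo will inherit one reporter copy and, with heterozygous males, about half will carry the driver. The same mating therefore supplies your experimental embryos, Cre-negative littermates and oil-injected control litters. Go ahead and submit the request with that one cross.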